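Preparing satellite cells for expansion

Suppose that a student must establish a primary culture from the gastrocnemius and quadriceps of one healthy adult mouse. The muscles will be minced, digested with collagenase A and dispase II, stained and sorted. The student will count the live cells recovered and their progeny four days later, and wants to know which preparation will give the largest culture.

Include 10 µM SB202190 and 2.5 µM SP600125 during digestion, red cell lysis, staining and sorting, and one-tenth of these concentrations in harvest and wash buffers. Dissociation itself turns on the stress kinases p38 and JNK in satellite cells. Conventional isolation, which lacks their inhibitors, recovers fewer cells, and those cells survive and multiply less well. Some of the protection may involve other drug targets, so alternative inhibitors are not necessarily equivalent. For a culture intended for expansion, use this particular pair from the moment the muscle is removed.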